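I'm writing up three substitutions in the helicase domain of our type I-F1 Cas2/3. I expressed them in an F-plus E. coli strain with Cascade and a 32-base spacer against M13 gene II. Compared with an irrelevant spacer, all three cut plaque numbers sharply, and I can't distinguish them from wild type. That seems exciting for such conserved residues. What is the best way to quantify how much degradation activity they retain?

Those plates cannot establish even residual activity, since Cascade may be stopping M13 without help. Make a strain with your spacer and Cascade but no Cas2/3, and check its plaques.

Then transform it, wild type and your mutants with a multicopy plasmid carrying your gene II protospacer and PAM, running a non-target plasmid alongside. Plate with inducer and all selections on three separate occasions. Score non-target over target colonies per microgram. Cascade alone gives some interference here too, so count only a reproducible excess over its score as retained function.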